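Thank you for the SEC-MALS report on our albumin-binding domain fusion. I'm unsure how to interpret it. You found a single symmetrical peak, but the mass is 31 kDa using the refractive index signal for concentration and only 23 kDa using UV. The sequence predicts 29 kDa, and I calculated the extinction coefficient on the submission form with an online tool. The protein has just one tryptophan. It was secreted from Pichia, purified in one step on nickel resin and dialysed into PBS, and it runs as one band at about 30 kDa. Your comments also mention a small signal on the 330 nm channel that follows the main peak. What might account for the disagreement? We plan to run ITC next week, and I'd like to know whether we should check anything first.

The likeliest cause is bound Pichia pigment, which would explain the 330 nm signal and inflate your protein's weak A280 despite a clean gel. Overestimating concentration lowers the calculated mass, so trust the 31 kDa result, which fits a monomer. Your A280 concentrations may be about 35% high, distorting ITC stoichiometry and, if this is your titrant, enthalpy and affinity.

Before ITC:

- Recalculate the extinction coefficient for the full construct, including tyrosines.
- Spin a sample and scan from 240 to 500 nm. A persistent tail beyond 320 nm or broad peak near 400 nm supports pigment.
- If present, rebind a portion to nickel, wash with 20 column volumes of buffer containing 1% LDAO detergent to release it, then 30 without, and elute. This may not suit every protein, so rescan and check albumin binding. More dialysis, high salt or anion exchange is unlikely to help.
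- Measure concentration by refractive index or amino acid analysis, even if you can't repurify in time.

Finally, dialyse both partners against the same buffer and run a blank titration, since residual detergent can add heat.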